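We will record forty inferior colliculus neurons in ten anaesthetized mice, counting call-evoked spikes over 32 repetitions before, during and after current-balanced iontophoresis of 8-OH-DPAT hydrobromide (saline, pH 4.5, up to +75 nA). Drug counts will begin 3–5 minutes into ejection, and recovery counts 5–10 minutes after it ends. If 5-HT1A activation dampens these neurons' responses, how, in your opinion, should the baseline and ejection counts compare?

What I'm counting is spikes from one neuron after each call, so anything that changes its excitability near the pipette could look like a drug effect. If the receptor did nothing, would switching on the ejection still lower the count?

I think first about the current. An unbalanced +75 nA can alter firing close to the tip, but here the balancing barrel keeps the net current near zero. Any residual electrical effect should also appear and vanish almost with the switch, whereas a drug effect should build and fade more slowly.

Then I consider the acid. At pH 4.5, free protons are about 30 µM, against roughly 150 mM sodium in ordinary saline. Even allowing for their greater mobility, they carry only around a thousandth of the current, and they enter buffered tissue. It would take a much more acidic solution to make me expect consistent suppression across forty cells.

Bromide can enhance inhibition at millimolar concentrations, but it is an anion. Positive ejection current drives the protonated drug out while tending to hold bromide in the barrel, so the little that leaks should be far too dilute. Without a drug action, then, I'd expect counts to stay near baseline, as passing the same current through vehicle could confirm. Three to five minutes is also a reasonable time for drug to reach a nearby neuron.

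If 5-HT1A activation dampens these responses, I expect fewer call-evoked spikes over the 32 repetitions during ejection than at baseline, consistent with the receptor opening potassium channels and reducing excitability. The size will vary between neurons, with some barely changing and some weak responses disappearing. Counts should move back towards baseline afterwards, although this lipophilic drug may not have cleared fully from every site within 5–10 minutes.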